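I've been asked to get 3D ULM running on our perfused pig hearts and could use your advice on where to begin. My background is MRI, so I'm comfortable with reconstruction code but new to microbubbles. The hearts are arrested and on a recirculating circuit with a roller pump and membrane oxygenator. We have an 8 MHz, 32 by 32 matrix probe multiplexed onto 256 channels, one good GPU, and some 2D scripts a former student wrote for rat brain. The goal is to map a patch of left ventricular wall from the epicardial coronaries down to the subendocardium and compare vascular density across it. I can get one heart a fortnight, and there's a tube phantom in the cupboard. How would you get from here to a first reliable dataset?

I'd get the whole chain working on the tube phantom, connected to your actual circuit, before using a heart. Arrest removes most motion, so bubble delivery is your main risk. Pumps and oxygenators destroy or trap bubbles, so infuse close to the cannula, downstream of the bubble trap. Add a compliance chamber to damp roller pulsation, and keep the syringe gently mixed because bubbles float.

Start with two or three cycle pulses, an MI near 0.1 and three to five plane waves. Multiplexing costs 4 to 16 firings per angle, so three angles with ten firings each at 12 kHz gives 400 volumes per second. That suits small vessels, though you may lose the fastest arterial tracks. Test sustained saving early, since raw data can reach gigabytes per second, and record blocks of about 200 volumes.

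Process offline with GPU delay-and-sum beamforming, SVD clutter filtering, subvoxel localization and Hungarian tracking. Use the rat scripts as an outline and the open PALA toolbox as a reference, retuning every threshold. Check both for a cap on detections per frame. Even above the expected bubble count, it could fill with bright epicardial signal and clutter and erase the subendocardium. Remove any cap that volumes routinely reach. That admits false detections, so suppress clutter and noise before localization until the standoff is nearly empty. On the phantom, dilute until bubbles are clearly separate, then check diameter and speed at known flows with the tube tilted.

Use the first heart for tuning. Clamp the probe over a diagonal branch with a 5 mm standoff, exclude air, and hold pressure steady at around 60 mmHg. With SonoVue, try 0.1 mL/min and titrate to separate spots. Record a bubble-free baseline, then ten minutes of data, checking when vessel length levels off. Your field is only about a centimeter wide. If the subendocardium is faint even without a cap, reduce concentration first, then lower the frequency or add angles.

Use the second heart for repeat scans of one patch, working early and registering blocks because edema swells the wall. Report vessel length per volume in wall thirds. Sensitivity falls with depth and can mimic a transmural gradient, so image the tube at matching depths beneath myocardium, and save tissue for histology.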